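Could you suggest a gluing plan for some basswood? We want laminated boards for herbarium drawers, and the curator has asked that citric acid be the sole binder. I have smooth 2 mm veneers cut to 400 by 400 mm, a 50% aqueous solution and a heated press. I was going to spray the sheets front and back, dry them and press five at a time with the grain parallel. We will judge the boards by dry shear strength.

Spray just one side of each joint, so that acid always meets bare wood. Two equally coated faces can delaminate badly in poplar, although the evidence is qualitative and basswood needs its own check.

Give four sheets 21.4 g of solution each (134 g/m²), on top only. Dry for six hours at 60 °C, stack coated side up and cap with an unsprayed sheet. Press at 180 °C, holding 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively. Confirm at least 1 N/mm² in dry shear before making drawers.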